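In a fly larva kept from pupating, a green cluster of mutant neural stem cells can fade as though the tumour were melting away. Another stain shows that the cells remain. They have become dormant and lost their label, possibly because they are transcribing less.

Cultured cells killed by a fluorescent virus also fade, sometimes while still stuck to the dish, and the most advanced infections are then mistaken for none at all. In both cases, brightness reflects a cell's condition as well as the property being tracked.

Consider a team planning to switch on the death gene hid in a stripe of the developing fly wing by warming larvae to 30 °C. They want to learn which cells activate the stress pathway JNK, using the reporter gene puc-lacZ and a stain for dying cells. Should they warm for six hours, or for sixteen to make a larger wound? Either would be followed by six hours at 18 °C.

Their reporter, like those green labels, must be supplied by cells in decline. With the longer treatment it dwindles in dying cells, probably because of their self-destruction, and the team would wrongly credit the whole response to survivors.

An extra stain can locate faded cells, as it does in the tumour, but won't recover their signalling history. The team needs to look sooner, though not immediately, since this reporter takes hours to appear and shows little just after a brief warming. They should choose six hours warm, keep the six hours cool, and dissect then, when both dying and surviving cells show their response.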